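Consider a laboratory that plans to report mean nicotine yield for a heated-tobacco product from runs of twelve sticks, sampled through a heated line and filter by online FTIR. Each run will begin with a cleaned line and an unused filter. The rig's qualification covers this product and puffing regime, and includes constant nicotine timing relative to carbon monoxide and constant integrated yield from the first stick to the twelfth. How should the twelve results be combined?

Replicates are ordinarily given equal weight in an arithmetic mean. The weakness of that treatment is that it conceals any dependence on run order. Such dependence arises in FTIR measurements of IQOS, where nicotine coincides with the other gases for the earliest sticks and is increasingly delayed thereafter, an effect tentatively attributed to retention and release in the sampling path. Where it appears, short runs from a clean path are worth trying, with pad collection to judge their yields.

Here, however, the qualification already answers the question. It covers both timing and integrated yield, over the full run length, on the same rig. It also applies to the heated product itself. A qualification with reference cigarettes would not have sufficed, because they do not develop the growing delay. Early and late sticks are therefore equivalent replicates, and the standard calculation applies.

1. Prepare the line and filter as specified, check the flow and record a background spectrum.
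2. Puff all twelve sticks under the qualified regime, recording each nicotine signal to the end of its tail.
3. Calculate each yield as Y = Σ(C × Q × Δt), where C is the background-corrected nicotine concentration in milligrams per litre, Q is the flow carrying the aerosol in litres per second, and Δt is the interval between readings in seconds. Express C and Q at the same temperature and pressure.
4. Add the twelve yields and divide by twelve to obtain the mean, m.
5. Calculate the standard deviation as s = √[Σ(Y − m)²/11], and report it with the mean and the number of sticks.

Dropping the opening sticks would waste valid data, as would restricting the calculation to them. The laboratory should keep its twelve-stick runs and weight every stick equally.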